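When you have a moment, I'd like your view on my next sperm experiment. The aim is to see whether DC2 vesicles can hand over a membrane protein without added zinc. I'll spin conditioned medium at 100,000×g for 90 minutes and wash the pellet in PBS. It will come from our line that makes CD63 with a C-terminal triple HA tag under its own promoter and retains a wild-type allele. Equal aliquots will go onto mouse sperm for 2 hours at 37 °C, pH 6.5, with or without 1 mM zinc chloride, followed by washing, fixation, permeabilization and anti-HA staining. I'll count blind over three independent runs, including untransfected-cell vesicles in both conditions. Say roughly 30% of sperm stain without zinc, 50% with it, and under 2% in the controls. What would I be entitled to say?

Staining of 30% against a background below 2% is too large to attribute to nonspecific antibody binding, and the matched control shows that zinc alone does not create the signal.

One concern is that the tag could make the vesicles unrepresentative. CD63's C-terminus lies inside the vesicle, so the tag should barely affect surface charge. It could disturb the nearby sorting motif and alter CD63 loading, but native-promoter expression and the remaining wild-type allele make a wholesale change in the vesicles unlikely. To overturn the conclusion, tagging would have to create an ability to associate with sperm that ordinary vesicles lack. Modest changes in size or yield would only shift the percentages, and both zinc conditions receive the same preparation.

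The other question is where the protein ends up. Permeabilized staining detects HA in firmly attached vesicles as well as in the sperm membrane, which limits claims about mechanism.

The supported statement is that sperm acquire wash-resistant CD63-HA from DC2 vesicle preparations without added zinc, and that 1 mM zinc raises the positive fraction from about 30% to 50%. Claiming fusion or membrane insertion would need further evidence, such as immunoelectron microscopy, and trace zinc could still play a part.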